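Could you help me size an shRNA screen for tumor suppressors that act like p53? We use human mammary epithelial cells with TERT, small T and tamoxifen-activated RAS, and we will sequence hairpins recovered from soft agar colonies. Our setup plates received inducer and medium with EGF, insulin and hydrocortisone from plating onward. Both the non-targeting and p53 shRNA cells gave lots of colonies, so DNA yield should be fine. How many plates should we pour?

Your negative control grows well, so even p53 hairpins may barely enrich. Constant supplements can permit colonies despite intact p53, and that needs fixing before you scale up. Wash the cells and plate with inducer, omitting EGF, insulin and hydrocortisone from both agar layers and the overlay. Restore all three on day 3 and maintain induction. Since this timing comes from one cell system, pilot both control lines against your current schedule. Size the screen once non-targeting colonies are scarce and p53 knockdown colonies abundant, remembering that hits may also reflect tolerance of deprivation.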